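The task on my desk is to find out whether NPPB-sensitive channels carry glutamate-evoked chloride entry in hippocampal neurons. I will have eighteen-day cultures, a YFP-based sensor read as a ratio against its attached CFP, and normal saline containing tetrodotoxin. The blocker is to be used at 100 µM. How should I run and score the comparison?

Uneven sensor expression would be the usual concern, but the ratio largely cancels it.

Less obviously, I would be defining a pathway by what one inhibitor takes away. Any coupled process that the inhibitor disturbs ends up in that difference. Endothelial biologists meet this with DAPT, which blocks Notch but also, for unknown reasons, reduces stimulated calcium entry, inflating Notch's apparent role.

My coupled process is voltage. NPPB depolarizes these neurons and raises their resting chloride signal, probably by increasing influx elsewhere. Measuring peaks from the original baseline would understate the block, and correcting the rise away as a pH artefact could hide real loading.

I must allow for the blocker itself raising chloride. I will apply it alone for three to four minutes, report the shift separately, and measure evoked responses from the new baseline. Then I will repeat with gluconate substitution, leaving about 8 mM chloride outside. A rise that goes away supports influx, and one that stays suggests pH or optics. I will also record in current clamp with NPPB, glutamate and both. If glutamate still reaches the same voltage, a smaller chloride response cannot simply reflect weaker excitation.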